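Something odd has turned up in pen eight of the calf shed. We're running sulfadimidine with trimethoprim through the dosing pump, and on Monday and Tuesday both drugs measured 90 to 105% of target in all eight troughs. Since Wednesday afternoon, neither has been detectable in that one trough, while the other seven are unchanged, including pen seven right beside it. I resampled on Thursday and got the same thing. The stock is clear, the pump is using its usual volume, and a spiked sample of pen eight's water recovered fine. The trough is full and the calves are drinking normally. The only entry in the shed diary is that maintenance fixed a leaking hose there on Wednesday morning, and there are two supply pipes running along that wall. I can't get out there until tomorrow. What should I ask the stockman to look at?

Ask him to trace pen eight's hose back to the wall and compare its connection with pen seven's. It was most likely reconnected to the unmedicated pipe on Wednesday. Have him photograph both before changing anything.

If so, he should move it to the medicated pipe, flush the hose, and drain and refill the trough. With the other troughs not filling, the pump should stroke as eight refills. If the connection is right, look for an open bypass or second feed supplying plain water.

Have him note the time and save a sample after refilling. If the pipes were swapped, check that no medicated water reached other stock. Tell the responsible vet today, as those calves have probably missed treatment since Wednesday and may need a revised course and withdrawal date.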